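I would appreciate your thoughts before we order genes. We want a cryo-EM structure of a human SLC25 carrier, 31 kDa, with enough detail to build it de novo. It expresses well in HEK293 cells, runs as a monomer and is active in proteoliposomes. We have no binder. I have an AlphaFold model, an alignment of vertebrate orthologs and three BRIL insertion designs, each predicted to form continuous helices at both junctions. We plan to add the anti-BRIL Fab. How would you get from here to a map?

Keep those designs in reserve, and first try grafting a nanobody epitope. A junction predicted to be helical can still bend, so aligning on BRIL and its Fab may blur your carrier. A nanobody seated on a well-supported loop can hold more rigidly at a similar total mass, which may gain you side chains.

1. Start from the published structure of uncoupling protein 1 with the nanobody that binds its loop between transmembrane helices 4 and 5. The shared fold matters, while the difference in function does not.

2. Examine that loop in your carrier. It should be similar in length, vary among your orthologs and tolerate mutation. If it is functionally important, return to BRIL.

3. Superpose the donor complex on your model and replace the entire epitope-bearing segment, about 20 residues. Put the crossovers where the backbones coincide, keep the helical register and add no linkers. Take the most care here, because any slack defeats the purpose.

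4. Look just beyond both ends for positions that brace the loop or contact the nanobody, and change them to the donor's residues. Expect a few substitutions.

5. Adapt the nanobody to NabFab, the universal anti-nanobody Fab, by copying the Fab-contacting framework residues from TC-Nb4. This takes roughly half a dozen changes and possibly a short amino-terminal trim. Leave the antigen contacts alone.

6. Compare the chimera's expression and transport with wild type.

7. Purify it, trying undecyl maltoside first. Add the adapted nanobody, NabFab and the anti-Fab nanobody that stiffens the elbow, and freeze only after all four coelute.

8. Collect a pilot and assess the carrier's helices. A crisp Fab does not prove rigid attachment.

The evidence for this advantage comes from a single target, so let your pilot decide. If you later obtain even a coarse BRIL map, use it to check the overall conformation. Do not describe the grafted loop as native structure.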